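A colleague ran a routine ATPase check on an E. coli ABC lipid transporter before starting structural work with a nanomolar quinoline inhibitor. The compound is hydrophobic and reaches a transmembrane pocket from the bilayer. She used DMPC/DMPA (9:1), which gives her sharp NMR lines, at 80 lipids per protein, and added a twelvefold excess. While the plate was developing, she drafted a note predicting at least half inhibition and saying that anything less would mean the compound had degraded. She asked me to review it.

A quick reading of this plate could condemn a perfectly good inhibitor. The better provisional prediction is activity close to the solvent control. For compounds taking this route, DMPC/DMPA can require around 30 times the dose that suffices in a native-like membrane, putting substantial inhibition in the hundreds of equivalents. Neither nanomolar affinity nor sharp lines rule that out.

The essential addition is a parallel reconstitution in POPE/POPG (4:1), which approximates the E. coli inner membrane, again at 80 lipids per protein. She should titrate both from equimolar to a 300-fold excess or beyond, because even 100-fold may show little in her present lipids. Preincubation should be fixed, initially at one hour at room temperature, and each curve needs its own solvent control.

Beside each dose she should write the maximum membrane mole fraction, R/(R + L), where R and L count inhibitor and lipid molecules per protein. Her current dose gives 13%, and 300-fold gives 79%. Inhibition under such heavy loading might come from aggregation or a disrupted bilayer, so switching lipids is preferable to adding more drug.

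Should the curves separate, she can examine penetration using protein-free vesicles hydrated in heavy water, containing about one quinoline per five lipids. In proton magic-angle-spinning NOESY spectra with 50 to 400 ms mixing, weaker cross peaks to the acyl chains would favor poorer entry, although motion also influences intensity.

Structural samples should then use the mixture and low dose shown to inhibit. She should verify that basal ATPase activity and the fingerprint are retained, and rerecord the inhibitor-free reference, as individual resonances may move with the lipid. Two samples can look alike by NMR and still differ greatly in sensitivity.

Her own curves should settle the dose, since support for the thirtyfold figure is limited and poor penetration remains a hypothesis. These mixtures differ in headgroups, chain length and saturation at once, so she cannot single out one property. Nor should she extend the expectation to detergent or to inhibitors that bind straight from water.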